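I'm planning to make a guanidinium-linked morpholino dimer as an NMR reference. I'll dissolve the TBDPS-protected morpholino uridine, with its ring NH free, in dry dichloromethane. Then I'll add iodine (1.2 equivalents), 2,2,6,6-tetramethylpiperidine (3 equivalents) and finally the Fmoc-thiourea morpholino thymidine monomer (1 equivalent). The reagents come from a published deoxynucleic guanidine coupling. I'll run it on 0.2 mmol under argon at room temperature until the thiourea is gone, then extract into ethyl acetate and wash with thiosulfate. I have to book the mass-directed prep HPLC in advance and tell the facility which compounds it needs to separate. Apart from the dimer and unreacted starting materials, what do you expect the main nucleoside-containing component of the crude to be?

Iodine and base should convert the Fmoc-thiourea into a carbodiimide, releasing sulfur and two equivalents of hydrogen iodide. The morpholino NH then adds to give the protected guanidine. The acid uses two equivalents of tetramethylpiperidine, leaving about one free.

The uridine meets iodine before the thiourea arrives, so iodination at C5 is conceivable. That should be slow in dichloromethane at room temperature, whereas the thiourea will consume iodine quickly. Complexation or iodination of the ring nitrogen is easier, but it should largely reverse with thiourea or thiosulfate. Its main effect would be to reduce the amount of free morpholino amine available during coupling.

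Both amines could remove Fmoc, but the hindered base does so slowly in this solvent, and much of it becomes protonated. I expect little loss over a short reaction. The silyl group should survive. Water would turn the carbodiimide into a urea, but the solvent is dry, so substantial urea requires the intermediate to last until the wash.

That depends on what else can trap it. Tetramethylpiperidine is included as a base, yet it is also a secondary amine with an NH. Its bulk prevents most substitutions, but a carbodiimide bearing an alkoxycarbonyl group is strongly electrophilic and has an exposed, linear centre. The intended partner is intrinsically much faster, but it is a weakly basic secondary amine, partly tied up by iodine and steadily depleted. The base is present in excess throughout. Its success in a deoxynucleic guanidine coupling offers limited reassurance, because the partner there is a primary amine, and on a solid support any soluble adduct would be washed away.

I therefore expect the main extra component to be the Fmoc-protected guanidine formed from the thymidine monomer and tetramethylpiperidine. Its mass would be that of the thiourea plus 107, from losing hydrogen sulfide and gaining the amine. I would book the separation of this adduct from the dimer and starting materials, and confirm it by LC-MS on a little crude beforehand. I am only moderately sure, since the case rests on competing rates that I have reasoned out and not measured.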